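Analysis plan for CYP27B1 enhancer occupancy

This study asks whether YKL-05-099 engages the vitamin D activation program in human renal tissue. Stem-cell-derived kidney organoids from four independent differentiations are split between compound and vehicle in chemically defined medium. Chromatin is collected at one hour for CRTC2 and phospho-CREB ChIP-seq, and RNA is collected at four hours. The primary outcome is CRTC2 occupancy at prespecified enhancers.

Kidney organoids contain no parathyroid tissue, so treatment cannot raise their supply of parathyroid hormone (PTH). In living animals this compound can raise PTH and thereby produce a large phospho-CREB response, which makes serial hormone assays and an unrelated inhibitor necessary for attribution. With that route absent, we will use a standard paired analysis.

1. We will check ChIP quality, count reads in the prespecified intervals and normalize separately for each antibody.

2. We will divide compound by vehicle density within each differentiation, flagging ratios built on low raw counts.

3. We will test treatment with differentiation as a blocking factor, correct for multiple enhancers and report confidence intervals.

4. We will analyze CYP27B1 mRNA with the same pairing.

Increased CRTC2 with little phospho-CREB change will be reported as a tissue-intrinsic response consistent with SIK inhibition. We will not extrapolate its size to animals. Published findings on acute PTH elevation conflict, so anyone extending this work in vivo should measure it, particularly one to three hours after dosing.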